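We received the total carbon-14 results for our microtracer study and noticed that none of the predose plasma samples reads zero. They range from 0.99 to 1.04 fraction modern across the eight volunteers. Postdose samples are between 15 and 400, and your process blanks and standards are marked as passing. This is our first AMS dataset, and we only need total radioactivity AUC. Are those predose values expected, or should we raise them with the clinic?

Those values are expected, and there is nothing to raise with the clinic. Everyone carries natural carbon-14 from their food, so predose plasma should read close to 1.0 fraction modern. A spread of 0.99 to 1.04 fits ordinary dietary differences and measurement precision. Process blanks can read near zero because they are typically made from fossil carbon, in which the carbon-14 has decayed away.

To get your AUC:

1. Check whether the postdose results are already background corrected, so that you don't subtract twice. If you also have results in dpm/mL or drug equivalents, some of the following steps may have been done.

2. Subtract each volunteer's own predose value from their postdose values, and set time zero to zero. The background is about 7% of your lowest result and 0.25% of your highest, so it matters mainly in the tail.

3. Convert net fraction modern to dpm/mL by multiplying by 13.56 dpm per gram of carbon and by the plasma carbon content in g/mL. Use the measured content where available. At a typical 0.04 g/mL, one unit is about 0.54 dpm/mL, so your samples span roughly 8 to 220 dpm/mL. Any carbon carrier or dilution also needs accounting for, if it hasn't been already.

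4. Divide by the specific activity of the administered dose, in dpm/ng, to get ng equivalents/mL. Include any unlabeled drug in the same dose, since using the specific activity of the undiluted tracer is an easy mistake. For an intravenous tracer given alongside an unlabeled oral dose, use only the intravenous mass.

5. Calculate AUC from actual sampling times, using the linear-up, log-down trapezoidal method. Report AUC to the last sample, and to infinity if the terminal slope is well defined and the extrapolated portion is below about 20%.

Even your lowest postdose sample is about fifteen times background, so baseline variation will have a negligible effect on the result.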